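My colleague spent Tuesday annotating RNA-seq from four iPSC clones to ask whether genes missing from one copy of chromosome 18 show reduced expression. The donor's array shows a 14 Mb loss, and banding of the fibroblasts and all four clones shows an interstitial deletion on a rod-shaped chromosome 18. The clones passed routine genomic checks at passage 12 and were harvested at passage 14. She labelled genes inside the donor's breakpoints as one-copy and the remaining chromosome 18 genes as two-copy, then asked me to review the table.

Her labels are appropriate, and the analysis can proceed.

Carrying donor breakpoints over to iPSCs becomes unsafe when the abnormal chromosome is a ring. Sister chromatid exchange within a circle can create dicentric or interlocked structures, which break or get lost as cells divide. Dosage can then shift considerably without an obvious change in banding, so each line needs an array from the harvest that supplied its RNA.

This donor's chromosome is linear, with an internal piece missing and both ends intact. That mechanism does not operate here, and the deletion should pass to the clones with its boundaries unchanged. The routine checks already address ordinary culture-acquired abnormalities, so there is no special reason to order four more arrays.

I told her to confirm that the breakpoints and gene annotation use the same genome build, and to flag any gene that straddles a boundary. She can then compare expression with her control lines as planned, remembering that the four clones represent a single donor.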